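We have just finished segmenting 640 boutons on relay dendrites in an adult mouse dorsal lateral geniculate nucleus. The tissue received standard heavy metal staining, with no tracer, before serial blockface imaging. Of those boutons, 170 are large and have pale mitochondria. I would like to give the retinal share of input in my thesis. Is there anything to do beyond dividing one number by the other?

Yes, because your 170 may include F2 boutons, the dendritic terminals of interneurons, which can share both features. Follow all pale or ambiguous boutons, including small ones, through their sections and back to their parents. Reject those that receive synapses as well as making them, or that stem from dendrites bearing presynaptic sites. With R remaining on consistently pale axons and U unresolved, report a putative share of R/640 to (R+U)/640. Findings vary among laboratories, so measure your own overcount by recording how many of the 170 prove to be F2.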